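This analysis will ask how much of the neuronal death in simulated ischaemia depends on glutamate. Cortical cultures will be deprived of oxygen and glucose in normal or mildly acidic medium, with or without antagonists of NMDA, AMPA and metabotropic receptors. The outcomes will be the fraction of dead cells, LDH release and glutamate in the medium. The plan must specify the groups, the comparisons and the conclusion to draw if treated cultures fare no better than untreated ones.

**Rationale.** A treated-versus-untreated comparison cannot exclude glutamate, which also binds the proton-gated channel ASIC1a and enlarges its currents at mildly acidic pH. The L-isomer in DL-AP5 enlarges them too in transfected cells. Even with pure D-AP5, the three-antagonist mixture raises extracellular glutamate severalfold in deprived mouse cortical cultures and worsens ASIC1a-dependent death at pH 7.0.

**Groups.** We will cross three factors during 1 h of deprivation: pH 7.4 or 7.0, wild type or Asic1a knockout, and vehicle or antagonists. The antagonists will be 50 µM pure D-AP5, 10 µM NBQX and 10 µM LY341495. Media will be matched within 0.02 pH units after drug addition.

**Primary contrast.** At each pH, we will calculate death with antagonists minus death with vehicle, then compare that difference between genotypes. We expect added death at pH 7.0 that knockout largely prevents.

**Interpretation.** Medium glutamate will be reported descriptively, since it could either drive death or leak from dying cells. If knockout removes most of the added harm, we will report ASIC1a-dependent injury and retain glutamate as a candidate contributor.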